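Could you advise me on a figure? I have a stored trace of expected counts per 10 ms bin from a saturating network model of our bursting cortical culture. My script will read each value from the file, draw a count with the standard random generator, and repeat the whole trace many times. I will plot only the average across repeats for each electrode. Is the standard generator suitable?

Poisson and negative-binomial counts drawn at the same λ have the same mean. Their variances differ, being λ and λ + λ²/r respectively, where r is the shape.

That difference changes bursting when a saturating cortical culture model runs on its own spikes. The larger noise ends bursts early, so moving a negative-binomial fit to Poisson draws yields frequent, extended bursts, and refitting under Poisson leaves very little bursting. Such a model should be fitted, run and shared with its negative-binomial sampler and r.

Your rates come from a file, so no draw can alter a later rate. You also need only the mean, on which the two samplers agree.

For each electrode and bin, draw N independent Poisson counts at the stored λ and average them. The result converges on λ with standard error √(λ/N), so choose N for the precision you want. The stored trace is itself the exact limit of that average. Go ahead with the ordinary Poisson generator.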